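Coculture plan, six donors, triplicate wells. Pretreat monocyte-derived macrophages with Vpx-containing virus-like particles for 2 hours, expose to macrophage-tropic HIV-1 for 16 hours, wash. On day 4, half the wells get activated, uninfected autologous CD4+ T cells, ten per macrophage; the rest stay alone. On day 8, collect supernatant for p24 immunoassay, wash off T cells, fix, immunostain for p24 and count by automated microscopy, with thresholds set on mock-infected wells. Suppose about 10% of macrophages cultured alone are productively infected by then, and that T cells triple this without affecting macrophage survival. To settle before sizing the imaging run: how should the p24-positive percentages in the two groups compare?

The obvious expectation is about 30% p24-positive macrophages in coculture against 10% alone. The stain detects capsid from any source, so could retained virus or engulfed infected T cells distort that? Leftover inoculum is shared by both groups and has had a week to decay. Material taken up from T cells could add some positives, but it tends to be punctate and is degraded, whereas productive cells keep making Gag. It would also widen the gap, and here the tripling of productive infection is a given. The expectation holds, so size the run for roughly 30% versus 10%, paired by donor. About 1,000 macrophages per well gives ample counting precision.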